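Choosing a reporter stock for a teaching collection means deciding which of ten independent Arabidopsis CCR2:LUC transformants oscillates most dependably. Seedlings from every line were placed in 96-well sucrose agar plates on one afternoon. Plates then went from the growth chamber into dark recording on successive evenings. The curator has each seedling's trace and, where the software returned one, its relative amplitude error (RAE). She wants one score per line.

Each trace reflects both the line and the number of light/dark cycles, d, spent in wells. As d rises from zero to three, damping can increase and phase moves approximately as follows:

phase(d) ≈ phase(0) + d × 1 hour.

A difference between lines thus equals their true difference plus the difference in their waiting effects. Matching d removes that imbalance, and setting it to zero minimizes deterioration. The curator should therefore repeat with staggered sowings, entraining on growth plates and loading six-day-old seedlings just before the dusk when recording starts.

Damping also determines which seedlings receive scores. Suppose F of N seedlings fail fitting over a common window of at least three cycles, and the remaining RAEs sum to S. The ordinary mean, S/(N − F), omits the weakest rhythms. Since RAE approaches 1 as rhythmicity becomes undetectable, assign each failure 1:

inclusive mean = (S + F)/N.

Prefer low scores, and report 100F/N as the failure percentage.

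The hourly slope rests on limited evidence and is no correction factor. Check it using age-matched seedlings at each d.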